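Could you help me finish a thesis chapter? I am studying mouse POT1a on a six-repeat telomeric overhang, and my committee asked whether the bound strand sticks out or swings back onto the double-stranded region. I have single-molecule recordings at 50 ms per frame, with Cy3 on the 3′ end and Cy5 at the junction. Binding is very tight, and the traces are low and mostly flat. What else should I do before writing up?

Order two more acceptor strands, with Cy5 about four and eight base pairs into the duplex. Your tip might be swinging toward a site away from the junction dye, and tight binding does not prevent such motion. Keeping Cy3 where it is, image all three constructs identically, each with its own bare and bound baselines. Compare brief upward excursions across hundreds of traces, since a small relocation can enlarge them greatly. Flat traces do not prove hidden looping, but for now you can claim only that you detected no close approach between your dyes.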